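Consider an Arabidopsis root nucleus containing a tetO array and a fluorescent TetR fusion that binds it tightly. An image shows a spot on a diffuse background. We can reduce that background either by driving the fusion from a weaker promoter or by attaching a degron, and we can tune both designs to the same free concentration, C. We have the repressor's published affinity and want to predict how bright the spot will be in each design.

The usual calculation sets occupancy to C/(Kd + C) and predicts identical spots, but it assumes that dissociation is the only way off the DNA.

Let θ be the occupied fraction of independent sites. They fill at rate kon × C × (1 − θ). They empty by dissociation at koff × θ and, if bound protein is degraded, at kdeg × θ. Balancing these gives

θ = C/(Kd,app + C), with Kd,app = (koff + kdeg)/kon.

Degradation thus multiplies the apparent Kd by 1 + kdeg/koff. If kdeg is nine times koff, a concentration that would half fill the array fills only one eleventh of it. The penalty fades at saturating C, or when dissociation is much faster than degradation.

A weak promoter lowers C without adding an exit route, so use stable protein at the lowest expression that nearly saturates the spot.

Support for this model is qualitative and comes from LacI in yeast, and a degron may also impair binding directly. In roots, measure the penalty by imaging both fusions with identical settings and comparing background-subtracted spots at matched nuclear background.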